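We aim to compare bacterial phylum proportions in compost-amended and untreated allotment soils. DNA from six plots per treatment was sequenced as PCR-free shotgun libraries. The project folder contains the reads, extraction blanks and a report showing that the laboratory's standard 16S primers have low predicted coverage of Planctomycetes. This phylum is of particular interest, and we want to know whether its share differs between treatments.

When templates compete in a 16S PCR, a phylum with poor predicted coverage can emerge either inflated or depleted, which calls for comparison with group-specific qPCR. These libraries were made without PCR and never encountered those primers, so the coverage report has no bearing on them. We will proceed normally by filtering reads for quality, inspecting the blanks and classifying all samples against one current database. We will then compare Planctomycetes shares between treatments, using plots as replicates, and report the difference, its confidence interval and the unclassified fraction.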